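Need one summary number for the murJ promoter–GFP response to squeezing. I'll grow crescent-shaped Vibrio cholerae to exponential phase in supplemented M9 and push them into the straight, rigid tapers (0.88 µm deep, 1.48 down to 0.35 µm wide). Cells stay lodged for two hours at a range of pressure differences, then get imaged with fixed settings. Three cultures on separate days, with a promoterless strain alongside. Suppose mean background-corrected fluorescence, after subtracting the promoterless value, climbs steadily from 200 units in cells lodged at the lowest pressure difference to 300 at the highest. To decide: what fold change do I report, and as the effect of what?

Your ratio is 300/200, with background and promoterless signal already removed, so the main issue is what differs between those cells.

Straightening a crescent could itself stress the envelope. Taking a cell radius of roughly 0.4 µm and a radius of curvature of 3 µm gives a bending strain of around 10 to 15 percent, which is appreciable. To explain your rise, though, bending would have to keep increasing across the pressure range. A cell 2.5 µm long bows by only about 0.25 µm, and it lodges where the walls already grip its roughly 0.8 µm width. Most straightening should therefore happen on lodging, even at low pressure, and it ends once the cell is straight. Squeezing keeps increasing as cells advance towards the 0.35 µm end. Bending may contribute to the baseline and a little to the rise, but is unlikely to produce the whole steady climb.

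Report a 1.5-fold increase in murJ reporter fluorescence at the highest versus the lowest pressure difference after two hours, giving both pressures. Describe it as the effect of increased mechanical loading in the tapers. Your reference cells are already confined, so this number does not compare squeezed with free cells.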